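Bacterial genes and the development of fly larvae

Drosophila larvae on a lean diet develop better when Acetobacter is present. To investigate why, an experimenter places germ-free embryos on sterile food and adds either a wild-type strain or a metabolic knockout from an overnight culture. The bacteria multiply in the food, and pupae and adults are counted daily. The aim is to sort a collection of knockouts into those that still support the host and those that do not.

Start every strain from a small inoculum, so that nearly all the bacteria the larvae eat have grown on the fly diet. Cells from rich medium carry nutrients with them, even after washing. Supplied in bulk, they probably substitute for the missing pathway, and a seriously deficient mutant can then match wild type. Generous dosing, although meant to protect slow growers, can thus erase the effect being sought.

The evidence for this is slim and comes from mosquito larvae, where about 10³ CFU/mL is a working default and 10⁸ can hide defects. Calibrate the fly system by giving wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU per mL of food. Include axenic vials and, where possible, a mutant known to be defective. Adopt the lowest dose that gives reliable wild-type development.

Next, wash the cultures and dilute them in series. Multiply the target density by the final volume and divide by the stock density to obtain the volume required. A 5 mL portion at 10³ CFU/mL takes 50 µL of a 10⁵ CFU/mL suspension. Plate the suspension to verify delivery.

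Screen the whole collection this way on identical rations. Reserve the heavy dose for rescue comparisons, since mutants that pass a heavy preliminary screen would never be examined again.

Follow CFU in the food over time and in washed larvae, including the final instar. Record adults, arrested larvae, pupal deaths and development time. Model adulthood by binomial mixed regression with random effects for experiment and vial.

Finally, read development and counts together. A defect with normal counts suggests lost metabolic support and requires confirmation by complementation. Rescue by the heavy dose agrees with compensation by biomass without proving it. A defect with low counts is ambiguous and requires intermediate doses. Strains unable to multiply in the food cannot be assessed from a small inoculum.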